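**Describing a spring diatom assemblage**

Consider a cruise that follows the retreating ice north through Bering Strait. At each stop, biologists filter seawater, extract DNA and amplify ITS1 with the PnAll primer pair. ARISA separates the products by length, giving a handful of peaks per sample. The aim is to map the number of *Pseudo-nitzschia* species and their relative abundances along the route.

Peaks arise from any template the primers amplify, and here that commonly includes *Fragilariopsis oceanica*. Its 190 bp fragment falls within the *Pseudo-nitzschia* range, so accepting every peak adds a false species and shrinks all genuine proportions.

First match calibrated sizes to a regional list verified by sequencing. Count the confirmed *Pseudo-nitzschia* species, and divide each one's signal by their combined signal. Present *F. oceanica* and unmatched peaks separately as fractions of the whole trace. Unmatched peaks may represent other polar genera, so add them to richness only as an upper estimate.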